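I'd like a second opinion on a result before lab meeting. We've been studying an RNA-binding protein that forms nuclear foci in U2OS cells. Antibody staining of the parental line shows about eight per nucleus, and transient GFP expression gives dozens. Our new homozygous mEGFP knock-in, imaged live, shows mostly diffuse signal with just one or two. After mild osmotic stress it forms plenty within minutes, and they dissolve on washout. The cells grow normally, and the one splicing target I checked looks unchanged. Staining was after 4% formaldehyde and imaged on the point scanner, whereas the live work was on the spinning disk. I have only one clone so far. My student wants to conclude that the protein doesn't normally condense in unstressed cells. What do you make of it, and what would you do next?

I think your student may be right, but the conclusion is ahead of the evidence. The knock-in is your most physiological live measurement, and dozens of foci after transfection are what overexpression would produce. However, eight versus one or two compares different cells, preparations and microscopes.

My first suspect is fixation, since formaldehyde can create or enhance foci, and your protein responds to osmotic changes within minutes. Next is detection, as the spinning disk may miss small foci against the diffuse pool. The tag or clone could also reduce condensation, which normal growth and one splicing target don't exclude, or the antibody could recognise something else.

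Image knock-in cells live, add your usual fixative on the stage, and follow the same nuclei. Then stain them alongside parental cells and image both on both microscopes. Foci appearing during fixation implicate the fixative, while foci visible only on the point scanner indicate detection. Fewer stained foci in the knock-in than the parent suggest the tag or clone. Antibody foci lacking GFP call for a knockdown control.

I'd also compare protein size and abundance with the parent by western, using an antibody against the protein itself and normalising to total protein. A knock-in doesn't guarantee native levels, and if yours is lower, it could sit below the concentration needed to condense. Derive two more clones, tagging the other terminus if the lines differ. For lab meeting, I'd say that the tagged protein is mostly diffuse in one clone and forms foci reversibly under stress. Those one or two resting foci still need explaining.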